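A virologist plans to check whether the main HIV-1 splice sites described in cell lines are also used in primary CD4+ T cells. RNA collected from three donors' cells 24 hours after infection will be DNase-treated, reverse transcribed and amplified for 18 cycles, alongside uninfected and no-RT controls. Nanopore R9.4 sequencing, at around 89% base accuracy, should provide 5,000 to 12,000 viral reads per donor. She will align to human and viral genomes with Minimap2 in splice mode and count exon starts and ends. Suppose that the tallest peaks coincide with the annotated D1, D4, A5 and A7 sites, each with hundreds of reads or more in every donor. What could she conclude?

At 89% accuracy, a read carries about one error every nine bases, so roughly two errors are expected in the 20 bases surrounding a junction. Some alignments will therefore misplace a boundary by a few nucleotides. However, long flanking sequences anchor the reads, and Minimap2 favours canonical GT–AG junctions. Even if only half of 300 reads were placed exactly, 150 would stack at one coordinate while the rest scattered nearby. Systematic errors can produce shoulders, but are very unlikely to create dominant peaks at four independently annotated positions.

The tightest relevant spacing is around A5, with A4b and A4a roughly 16 and 22 nucleotides upstream. Those gaps exceed the usual alignment scatter. Occasional misassignment could affect estimates for a minor acceptor, but would not manufacture the A5 peak.

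Amplification is the other consideration. Eighteen cycles give at most about 260,000-fold amplification, and a 10% per-cycle advantage for short products would compound to roughly fivefold. Short, completely spliced transcripts could thus be overrepresented, raising the D4 and A7 peaks. This limits quantitative comparisons, but does not explain precise canonical junctions recurring in three donors. Contaminating proviral DNA would lack those junctions, and the DNase treatment and controls address DNA carryover and host background.

Given clean controls, she could conclude that D1, D4, A5 and A7, the major sites described in cell lines, are also used prominently in primary CD4+ T cells from all three donors at 24 hours after infection. Hundreds of reads per site are ample for that conclusion at this accuracy. Peak heights should not be treated as exact usage frequencies, and rare sites only a few bases from a major peak would need separate confirmation.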